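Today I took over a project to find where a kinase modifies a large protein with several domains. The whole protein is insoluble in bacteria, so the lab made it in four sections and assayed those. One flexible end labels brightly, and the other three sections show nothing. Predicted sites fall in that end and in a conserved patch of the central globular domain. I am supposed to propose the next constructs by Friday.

I cannot settle for mutating the bright end. The central section may be misfolded, and a smaller piece might label efficiently. How often that happens is unclear, so I will test it. I will order a longer fragment around the patch and about 120 residues nested within it, cutting at loops inside the domain. If either labels reproducibly and kinase-dependently, its conserved sites get equal priority for mutagenesis, with a check in native protein in case truncation exposed them. Only failure of short, soluble versions would let me shelve the region.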